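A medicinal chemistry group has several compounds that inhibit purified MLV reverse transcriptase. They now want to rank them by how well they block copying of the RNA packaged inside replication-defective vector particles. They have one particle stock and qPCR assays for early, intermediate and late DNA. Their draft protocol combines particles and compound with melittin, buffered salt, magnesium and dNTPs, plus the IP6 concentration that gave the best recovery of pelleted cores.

A ranking from this draft would rest on a reaction that barely runs even without an inhibitor, so differences in late DNA could be mostly noise.

Consider what produces the signal. Melittin opens the envelope, dNTPs enter, and the enzyme copies RNA within a core stabilized by IP6. Efficient copying also takes millimolar ribonucleotides, for unknown reasons. ATP or CTP alone at 6.7 mM meets this need. GTP, UTP and surplus IP6 protect cores without restoring full synthesis. It follows that the mix must contain suitable ribonucleotides and be tuned on DNA output, which peaks at 40–80 µM IP6.

1. Digest residual plasmid with DNase, since it would count as product, and inactivate the enzyme.
2. Using neutralized stocks, prepare a 2x mix containing 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP. Include 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. Do not raise magnesium to offset chelation without testing.
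3. Combine 10 µL of mix, 8 µL of particles and 2 µL of water containing compound or matched solvent.
4. Incubate at 37 °C for 10 hours.
5. Column-purify the DNA, quantify all three stages, and verify long products by endpoint PCR.
6. In parallel, omit ribonucleotides, IP6, melittin and dNTPs one at a time, and add AZT triphosphate to another tube. Each change should lower the signal markedly.
7. Calculate the fraction of activity remaining as (T − B)/(U − B), where T, U and B are copy numbers in the treated, solvent-only and no-dNTP tubes. Rank the compounds at matched concentrations.

Without ribonucleotides, U sinks toward B and this ratio becomes unreliable. The evidence for the requirement comes from a single MLV buffer system, so repeat the omission control if you raise the dNTPs, alter free magnesium or switch retroviruses.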